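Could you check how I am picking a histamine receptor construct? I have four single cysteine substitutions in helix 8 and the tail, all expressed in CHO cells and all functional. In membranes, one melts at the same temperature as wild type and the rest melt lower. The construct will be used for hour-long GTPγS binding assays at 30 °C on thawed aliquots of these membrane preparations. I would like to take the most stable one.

The usual approach is to take the best melting temperature in membranes, and its flaw is that the order may change once the receptor is purified. A mutant lacking a palmitoylation site can seem sound in the bilayer and then decay quickly in detergent, while a weaker-looking mutant holds up. A project that needs purified protein should therefore compare every functional candidate in its final detergent.

Your binding assays use the same membranes you screened. The receptor is never extracted, so you have already ranked the mutants in the environment that matters. Go ahead with the one that matches wild type.

Confirm that its lead exceeds the scatter between replicates. Then hold a thawed aliquot in assay buffer at 30 °C for an hour and divide its background-subtracted activity by that of a freshly thawed aliquot, running wild type alongside. If it retains enough activity for a clear signal, begin your assays. You do not need a purification screen or a palmitate map to make this choice.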